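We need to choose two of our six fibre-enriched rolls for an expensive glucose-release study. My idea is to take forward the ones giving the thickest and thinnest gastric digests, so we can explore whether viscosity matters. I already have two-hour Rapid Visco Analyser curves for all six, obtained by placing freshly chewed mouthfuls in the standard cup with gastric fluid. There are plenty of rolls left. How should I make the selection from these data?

Secure the viscosity ranking before spending money on it. In a smooth cup, a chewed mouthful can stay in one piece and be towed around by the paddle. Your extremes may partly reflect which rolls failed to mix. Neither the size nor the direction of that error is known, so you need fresh runs.

1. Give the bolus fixed edges to break on. Mount three plastic baffles of 1 × 1 × 50 mm vertically on the cup wall, 120° apart, retaining the full standard paddle. Clearance falls to about 1 mm.
2. Test for free rotation and attachment in warm acid, then pilot your doughiest roll. Experience with these settings is limited, so inspect for jams or a lump on the paddle, however calm the trace looks. Make any changes to baffles or speed now and keep them for all six.
3. Reject the donor's first three mouthfuls to let salivation and chewing steady. Determine each roll's bolus dry matter fraction, and weigh out 3.1 g divided by that fraction.
4. Bring this to 25% solids with water. Mix 1:1 with gastric fluid that includes pepsin and acid to reach pH 3.
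5. Record randomised triplicates for 120 minutes at 120 rpm and 37 °C, saving every second from the beginning.
6. Neutralise each digest with bicarbonate and confirm breakdown that day on wet sieves spanning about 3 mm to 0.25 mm.
7. Rank the rolls by final baseline viscosity, which is a comparative value in this altered cup. Separately, note when the raw trace stops spiking. The spikes probably come from fragments snagging at the baffles, and offer a rough ordering of disintegration speed.

Choose a high and a low roll whose difference clearly exceeds the replicate scatter. Where candidates are close, prefer a pair whose spikes end at similar times, so that breakdown is less likely to confuse the comparison. Neither viscosity nor disintegration time alone predicts glucose release, so the follow-up must measure it directly.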